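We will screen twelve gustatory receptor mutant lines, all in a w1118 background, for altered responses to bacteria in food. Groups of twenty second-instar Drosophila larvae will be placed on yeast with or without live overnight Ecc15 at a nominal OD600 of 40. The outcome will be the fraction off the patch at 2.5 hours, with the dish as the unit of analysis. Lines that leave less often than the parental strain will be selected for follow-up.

All screening dishes will contain apple agar. Parental larvae rapidly leave Ecc15 yeast on apple or LB agar but remain on plain agar or agarose, where normal and taste-defective lines could look identical. Each line's departure from contaminated yeast will be compared with its own clean-yeast baseline. No failure to leave a patch on plain agar will be interpreted until both foods have been run on plain and nutrient plates in parallel. We will call hits only from batches in which w1118 leaves the contaminated patches and stays on the clean ones.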